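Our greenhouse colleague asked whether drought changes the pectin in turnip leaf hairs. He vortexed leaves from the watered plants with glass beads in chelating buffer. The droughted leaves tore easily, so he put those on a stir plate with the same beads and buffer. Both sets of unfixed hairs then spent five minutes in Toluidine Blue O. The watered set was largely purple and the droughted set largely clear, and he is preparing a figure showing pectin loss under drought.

One group was vortexed and the other was stirred, and that alone could produce this figure. Vortexed Arabidopsis trichomes colour within five minutes, while stirred ones need something like an hour, probably because they are less injured and less permeable. Turnip may behave similarly, but its timing has to be established separately.

He should stir both groups at the same speed for the same period, and then stain for much longer. Equal 20 µL volumes of rinsed hairs and 0.02% aqueous dye go into closed tubes, kept dark at room temperature. Reading both groups at 5, 30, 60 and 120 minutes will show when the stained fraction stops climbing in each, and he should use one time that satisfies both. Vortexed hairs serve only to verify the dye.

In aqueous mounts, he should tally pink-purple, blue-green, mixed and pale hairs, dividing each by the total examined. Persistent paleness calls for more time first. A drought effect becomes credible if it survives the longer incubation and Ruthenium Red agrees.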